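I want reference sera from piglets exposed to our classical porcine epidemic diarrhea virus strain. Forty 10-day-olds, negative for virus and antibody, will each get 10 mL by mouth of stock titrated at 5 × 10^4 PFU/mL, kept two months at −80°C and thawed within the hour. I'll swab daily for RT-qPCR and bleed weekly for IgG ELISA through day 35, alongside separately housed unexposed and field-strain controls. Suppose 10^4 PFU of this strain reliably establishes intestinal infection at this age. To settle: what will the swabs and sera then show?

This is an enveloped virus, so freezing and thawing could leave the stock below its recorded titre. However, each piglet nominally receives 5 × 10^5 PFU, fifty times the reliable infecting dose. More than 98% of the infectivity would have to disappear before the dose fell short. Two months at −80°C and one prompt thaw should cost a few-fold at most, so the piglets should become infected.

Swabs should turn positive within roughly one to three days, peak during the first week, and decline over the following one to three weeks, with some intermittent late positives. Watery diarrhea will probably accompany early shedding, and piglets this young need fluids, warmth and humane endpoints.

Serum IgG should be negative or weak at day 7, detectable in most by day 14, and well established by days 21 to 35. Field-strain controls should also shed and seroconvert, while unexposed piglets stay negative in both assays. The day 28 and 35 bleeds should provide the best positive reference sera.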